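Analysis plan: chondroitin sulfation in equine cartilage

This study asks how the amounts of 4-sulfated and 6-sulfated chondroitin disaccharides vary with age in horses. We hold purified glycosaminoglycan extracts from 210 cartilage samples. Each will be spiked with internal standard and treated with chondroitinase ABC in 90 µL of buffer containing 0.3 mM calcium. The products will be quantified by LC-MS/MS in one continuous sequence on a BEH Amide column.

Once digestion is complete, every sample, calibrator and blank will receive 10 µL of 25 mM EDTA, giving 2.5 mM, and then be heated. Heat alone would end the reaction but leave the column unprotected: calcium-containing digests without EDTA are reported to degrade its separation rapidly, which would blur our two isomers together. Filtration will use 30 kDa regenerated cellulose to avoid the PEG-like contaminants that polyethersulfone and polypropylene plates can release. Because support for the protective effect is anecdotal, a recurring cartilage pool will verify that the isomers remain resolved.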